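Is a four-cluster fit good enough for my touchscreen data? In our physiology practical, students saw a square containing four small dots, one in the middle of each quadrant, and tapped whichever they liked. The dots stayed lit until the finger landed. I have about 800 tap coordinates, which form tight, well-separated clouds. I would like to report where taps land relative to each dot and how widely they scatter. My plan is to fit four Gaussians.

Yes, go ahead with four.

Fixing the count causes trouble when people reproduce locations from memory and you want to discover which regions attract their responses. The number of regions is then unknown, and a four-prototype fit returns four even if there are more. That question calls for passing each person's reproduction to someone new, repeating until the distribution settles, and mapping the whole density.

Your dots stayed lit until the finger landed, so nobody had to remember a position. Students aimed at visible targets, and you know there were four because you drew them. The ordinary analysis answers your question.

1. Express all taps in millimeters relative to the square, and plot them with the dots. Remove accidental touches by a stated rule.
2. Fit a mixture of four Gaussians, starting each mean at one dot. Give each component its own weight and full covariance, since some dots may be more popular and finger scatter need not be circular.
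3. Check that each component covers one cloud, and assign each tap to its most probable component. With clouds this distinct, assigning taps to the nearest dot should give practically the same answer.
4. Subtract each dot's position from its fitted mean to get the horizontal and vertical offsets.
5. Take the square roots of the diagonal entries of each covariance matrix to get the horizontal and vertical standard deviations.
6. Obtain confidence intervals by resampling whole students and refitting, because taps from the same hand are related.

Report the offset, scatter and number of taps for each dot. Describe them as pointing performance on that screen, since a common offset could come from its calibration as well as from finger posture.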